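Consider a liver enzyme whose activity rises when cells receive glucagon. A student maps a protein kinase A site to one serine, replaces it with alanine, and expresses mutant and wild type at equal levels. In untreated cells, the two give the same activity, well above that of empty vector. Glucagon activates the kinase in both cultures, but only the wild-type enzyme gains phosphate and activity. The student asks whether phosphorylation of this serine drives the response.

Most people would first compare the two glucagon responses and conclude that the serine is needed for activation. Here that reading is right.

It goes wrong when the replacement itself disables the enzyme, since a dead enzyme cannot respond to anything. Alanine at Ser-505 of phospholipase D1 reportedly does this, whereas glutamine removes the site and preserves resting activity, making S505Q the informative mutant. The evidence for that preference is narrow, so at an untested site one builds both and chooses by measured basal activity.

The student already has the deciding measurement. With unstimulated activities M for mutant, W for wild type and V for empty vector, the fraction retained is (M − V)/(W − V). Because M matches W at equal expression, and both clearly exceed V, this fraction is about one. Alanine is suitable, and there is no need to add glutamine.

The student should proceed with the usual comparison, reporting absolute activities and fold changes with their replicate variation. With the kinase still activated and the mutant's phosphorylation lost, the missing rise supports the hypothesis.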